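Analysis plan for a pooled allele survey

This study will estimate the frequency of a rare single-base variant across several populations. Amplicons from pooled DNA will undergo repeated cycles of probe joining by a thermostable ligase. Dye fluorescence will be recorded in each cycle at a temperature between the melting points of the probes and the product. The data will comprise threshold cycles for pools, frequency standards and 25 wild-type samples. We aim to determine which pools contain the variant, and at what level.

Before analysing pools, we will fix the recording hold at its shortest reliable duration and pair a 65–67°C Tm probe with a 69–70°C probe on each strand. Heat alone may not prevent false ligation, and ten extra seconds can inflate limits roughly threefold. Because evidence is sparse, we will compare durations directly. Standards will be fitted as Ct = a + b × log10(frequency). Using wild-type mean m and standard deviation s, limits will be 10^((m − k × s − a)/b), with k = 3 for detection and 10 for quantification. Any timing change will require new limits, however good the efficiency.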